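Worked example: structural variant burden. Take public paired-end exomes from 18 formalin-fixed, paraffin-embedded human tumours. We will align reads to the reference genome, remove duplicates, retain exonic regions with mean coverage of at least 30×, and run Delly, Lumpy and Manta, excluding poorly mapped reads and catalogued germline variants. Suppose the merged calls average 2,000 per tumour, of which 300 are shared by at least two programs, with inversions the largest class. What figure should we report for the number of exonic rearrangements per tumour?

We have two tempting numbers, 2,000 and 300, so let's ask what agreement between callers buys us. All three use the same split reads and discordant pairs. Consensus removes software quirks, but it preserves chimeric molecules that really exist in the library.

Fixed, embedded tissue yields fragmented, partly single-stranded DNA. During library preparation, those strands can anneal through short complementary stretches and be extended in end repair. The products often join opposite strands, so they map as inversions. They can map well, survive duplicate removal and appear in no germline catalogue, and a 30× threshold does nothing to exclude them.

Could they dominate? Tumours typically carry roughly tens to hundreds of rearrangements across the genome, and exons cover only 1–2% of it. We would expect a handful of exonic breakpoints, occasionally tens. Even 300 is far beyond that, and the excess of inversions fits the artefact.

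We should report neither number as the rearrangement burden, since both are candidate counts probably dominated by artefacts. To get a defensible figure, we need to filter short inversions with complementary sequence at their junctions, require several independent supporting fragments, and validate survivors, ideally in matched frozen tissue. Until then, the burden is undetermined.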